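When a little activity is enough for a nearly full response, a large loss can pass for none.

Consider insects injected with a bacterium at a dose that kills them all. A mildly weakened mutant can kill just as its parent does, probably because it still overwhelms their defences. The weakness appears when the dose is lowered until a few survive the parent.

Or consider US28, a receptor that signals without a ligand. Removing nine tenths of it leaves about half the signal, probably because a small amount nearly saturates the machinery downstream. In each case, something that matters looks unimportant under generous conditions.

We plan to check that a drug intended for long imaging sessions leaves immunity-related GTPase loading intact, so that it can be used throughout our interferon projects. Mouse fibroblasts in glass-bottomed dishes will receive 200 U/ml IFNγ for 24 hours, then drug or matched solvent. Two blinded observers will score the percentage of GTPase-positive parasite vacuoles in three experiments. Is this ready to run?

The plan would certify a process as intact from one strong input and a pass-or-fail outcome. Such tests tend to pass anything that retains some function.

| Part | Insects | Receptor | Fibroblasts |
|---|---|---|---|
| Generous input | Lethal dose | High expression | Strong priming |
| Partial loss | Mild mutation | Knockdown | Possible drug effect |
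| Forgiving readout | Death | Downstream signal | Percent positive |

An interfering drug could therefore be cleared, however well the observers agree. Priming at 200 U/ml can hide a kinase's inhibition of loading, probably through surplus GTPase, and a drug might escape notice too. Unlike the insect assay, this one needs a new readout as well as a lower dose, since depleted vacuoles still score positive.

Revise it first. Titrate IFNγ from 0.1 to 200 U/ml, with an unprimed control, and find the lowest dose giving reliable loading, perhaps 0.3 U/ml. Compare drug and solvent there, further up the slope and at 200. Choose vacuoles by phase contrast and measure background-subtracted intensity on each. Include a known partial inhibitor if available, and clear the drug only if intensity holds across the responsive range.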